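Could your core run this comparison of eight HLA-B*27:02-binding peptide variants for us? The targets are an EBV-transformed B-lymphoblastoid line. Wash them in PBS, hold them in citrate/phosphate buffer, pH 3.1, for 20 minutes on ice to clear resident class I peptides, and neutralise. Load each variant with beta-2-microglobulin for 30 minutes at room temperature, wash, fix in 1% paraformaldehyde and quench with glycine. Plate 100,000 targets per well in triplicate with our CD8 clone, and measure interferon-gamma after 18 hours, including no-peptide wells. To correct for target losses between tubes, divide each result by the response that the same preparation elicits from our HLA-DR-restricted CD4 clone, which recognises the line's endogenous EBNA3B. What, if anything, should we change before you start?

The CD8 side of your design follows a sensible order. Acid releases class I peptides and beta-2-microglobulin, and adding both back lets some heavy chains refold. Twenty minutes is a long exposure, but the cells are on ice and will be fixed, so they need to stay intact without having to grow. Fixed targets can still present peptide, glycine deals with residual fixative, and your no-peptide wells will reveal any remaining recognition of the line itself.

The correction needs more thought. It assumes that the CD4 response depends only on how many targets reach the well, yet the EBNA3B peptide on HLA-DR goes through the same acid treatment. Class II complexes generally tolerate a brief acid wash better than class I, but that does not assure survival for twenty minutes at pH 3.1. I would expect a real risk of losing much of that epitope.

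Living cells could replenish it from endogenous antigen, but thirty minutes at room temperature allows little recovery, and fixation then stops processing. Your loading step restores only the class I ligand. You could therefore be dividing by a response close to background, turning small fluctuations into large apparent differences between variants. Shortening the strip might preserve more, but interferon-gamma release still need not be proportional to target number, so the ratio would remain an unreliable correction. Cell losses are easier to measure directly.

Before we start, I would drop the CD4 normalisation and keep your stripping and loading conditions. We would strip one batch, divide it among the variants, then count intact cells after the final wash and plate 100,000 per well, reporting CD8 responses with the no-peptide background subtracted. The one added check would be your clone's known agonist peptide, loaded identically, to confirm that the treated targets present. I am confident that counting is the better correction, although how much of this particular DR epitope the acid removes remains uncertain.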